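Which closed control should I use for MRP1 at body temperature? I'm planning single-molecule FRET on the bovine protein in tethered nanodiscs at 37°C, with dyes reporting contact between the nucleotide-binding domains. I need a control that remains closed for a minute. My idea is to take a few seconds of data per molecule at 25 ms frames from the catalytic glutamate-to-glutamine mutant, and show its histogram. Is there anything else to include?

That histogram could lead you to call the mutant locked when it keeps opening. A protein that recloses quickly gives a large closed peak, and your traces would be too short to show much else. Closed structures have the same blind spot.

In detergent at room temperature, with saturating ATP and substrate, tethered bovine MRP1 averages about 30 seconds per closure for both mutant and wild type, and both reclose within seconds. The mutation does trap other proteins, such as TmrAB. Whether it traps yours in a membrane or at 37°C isn't established, so you need lifetimes under your own conditions.

Run three chambers, containing the mutant, wild type plus vanadate, and untrapped wild type. Leave 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4 in each while imaging, with 1 mM orthovanadate in the second. Vanadate works by retaining ADP after hydrolysis, which is why it goes with active protein. Don't take it on trust either. It increases MRP1's closed population, but its effect on lifetime is unresolved, and ABCB7 in nanodiscs stays mostly open with it by cryo-EM.

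Your most important change is to record for longer. Use less laser power and longer frames, aiming for several times the untrapped closed dwell. Going from 25 to 300 ms should give photostabilized dyes about 100 seconds, though you will lose some brief transitions.

Score reversible FRET drops apart from permanent bleaching, then correct the dwells: the opening rate is the total rate of losing the closed signal minus the bleaching rate. State how many molecules never close, and keep them out of that calculation.

Finally, compare occupancy and dwell across the chambers. Abandon anything mostly open. Anything mostly closed that reopens as fast as untrapped wild type is good only for marking the peak position. Use a candidate as your control only if it lasts clearly longer and covers your full minute.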